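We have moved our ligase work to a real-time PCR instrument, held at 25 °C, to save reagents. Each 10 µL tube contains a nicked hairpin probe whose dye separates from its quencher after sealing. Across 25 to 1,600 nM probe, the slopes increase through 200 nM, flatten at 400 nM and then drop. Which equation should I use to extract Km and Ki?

Hold off on Ki, because concentrated probe can brighten late and imitate inhibition. Look for lags in the raw curves, then place about eight concentrations safely below their onset, perhaps at 10–225 nM. The limit is poorly established, so let your traces decide. Fit v = Vmax[S]/(Km + [S]) there, even if you reach only twice Km.

Separately, ligate end-labelled, quencher-free substrate across your whole range, stop early, and run a urea gel. Consider inhibition only if fraction ligated × concentration also drops. If Km approaches the probe's limit, use gel time courses instead.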